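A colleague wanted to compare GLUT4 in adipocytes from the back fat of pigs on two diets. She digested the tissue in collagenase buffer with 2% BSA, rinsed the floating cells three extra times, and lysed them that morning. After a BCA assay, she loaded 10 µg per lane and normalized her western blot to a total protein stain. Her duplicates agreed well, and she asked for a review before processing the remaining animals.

Isolate the remaining cells without BSA at any stage, including the digestion. Adipocytes hold so little protein that albumin surviving the rinses can be a substantial part of the lysate. BCA and the stain both count it as sample, making GLUT4 appear too low. Antibodies can also bind albumin at 60–65 kDa, close enough to pass for GLUT4 at about 54 kDa. Duplicates share both errors.

Use this procedure:

1. Prepare 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin at pH 7.4. Add 0.05% collagenase I.
2. Shake the minced fat in it at 37°C for 45–60 minutes, then filter through 250 µm nylon.
3. Wash the floating cells three times in DPBS with 5 mM glucose and 50 µg/mL gentamicin.
4. Mix two parts cells with one part 1% SDS containing protease inhibitors. Spin at 14,000 × g for 10 minutes and collect the aqueous phase, avoiding lipid.
5. Measure protein by BCA, load about 10 µg, and image total protein immediately after transfer.
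6. Run a 2.5–20 µg series to check linearity. Each lane's share of the summed signal, divided by its share of the summed load, should be near 1.

Evidence that yield holds up without BSA is thin, so first divide one piece of pig fat and isolate it both ways. Compare cell recovery, look for a heavy band near 60 kDa, and probe for BSA. Distrust any supposed GLUT4 band that follows the albumin.

For lysates she cannot replace, she should normalize to a cellular protein, probably actin, after confirming that diet does not alter it. That will not remove a false band. Culture or functional work with cells isolated without BSA would need separate validation.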